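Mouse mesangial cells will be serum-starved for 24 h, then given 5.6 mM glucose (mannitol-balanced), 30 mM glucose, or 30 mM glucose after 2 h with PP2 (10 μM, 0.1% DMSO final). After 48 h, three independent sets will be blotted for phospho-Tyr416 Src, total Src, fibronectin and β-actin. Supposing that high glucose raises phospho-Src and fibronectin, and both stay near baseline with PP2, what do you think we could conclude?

Let's start with what each comparison gives us. The mannitol balance means that a rise at 30 mM reflects glucose and not osmolarity. Total Src tells us whether the phospho-Tyr416 signal reflects more phosphorylation or simply more protein, and its fall with PP2 shows that the pathway is suppressed at harvest.

As described, only the PP2 arm receives DMSO, so could the solvent be doing the work? It would have to abolish nearly all of both the Src and fibronectin responses. At 0.1%, roughly 14 mM, DMSO is usually well tolerated and is unlikely to do anything that large, whereas 10 μM PP2 is fully expected to inhibit Src. Matching the vehicle across arms is easy and worthwhile, but its absence would not overturn our reading.

How precisely can we name the kinase? PP2 inhibits Fyn, Yes and other family members, and the phospho-antibody recognises their conserved activation loop too. At this dose PP2 also affects some unrelated kinases. That limits how specific our claim can be, although seeing Src phosphorylation rise with glucose and fall alongside fibronectin makes the Src family the likeliest explanation.

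We could therefore conclude that high glucose activates Src-family signalling in these cells, independently of osmolarity, and that the rise in fibronectin is PP2-sensitive and most likely requires that activity. This assumes that the phospho-to-total ratio rises and the treated cells remain healthy. To assign the effect to c-Src itself, we would add a Src knockdown.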